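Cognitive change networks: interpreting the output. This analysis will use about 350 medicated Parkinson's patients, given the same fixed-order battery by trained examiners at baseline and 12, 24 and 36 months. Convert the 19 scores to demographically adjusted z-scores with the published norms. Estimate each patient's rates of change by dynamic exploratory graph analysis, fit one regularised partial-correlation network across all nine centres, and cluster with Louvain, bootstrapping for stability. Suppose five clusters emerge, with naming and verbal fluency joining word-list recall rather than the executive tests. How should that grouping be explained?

Verbal fluency is often classed as an executive measure, so its position stands out. Because the battery is repeated, consider whether practice effects could have put it there. A gain shared by all patients shifts the mean rate of change without altering correlations. To create this cluster, individual differences in practice would have to link naming, fluency and recall specifically, and outweigh three years of disease-related change. With annual visits and generally small retest gains on naming and fluency, that is unlikely.

The grouping has a natural cognitive explanation. All three tasks require retrieving words from memory, and they draw on overlapping temporal and frontal systems. Patients who decline faster on one tend to decline faster on the others, after accounting for change in the remaining scores. Fluency still makes executive demands, but here its trajectory follows verbal retrieval more closely.

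Provided the tests stay together in most bootstrap samples, report the cluster as a language and verbal memory dimension of change. Domains defined by what changes together need not match conventional test categories.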